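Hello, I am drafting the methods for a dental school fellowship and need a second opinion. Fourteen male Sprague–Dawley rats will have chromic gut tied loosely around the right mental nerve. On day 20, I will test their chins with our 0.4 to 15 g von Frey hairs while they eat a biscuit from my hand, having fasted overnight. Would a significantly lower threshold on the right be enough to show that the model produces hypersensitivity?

No. In rats tested this way, the uninjured side's threshold climbs to about double by three weeks while the injured side's stays unchanged, so that difference appears without any fall. Your hairs also stop too early, since chin thresholds start near or above 15 g.

Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Add shams, take three preoperative baselines, and retest blind every few days, plotting the sides separately. Write into the fellowship that hypersensitivity requires the right side to drop relative to its own baseline and shams.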